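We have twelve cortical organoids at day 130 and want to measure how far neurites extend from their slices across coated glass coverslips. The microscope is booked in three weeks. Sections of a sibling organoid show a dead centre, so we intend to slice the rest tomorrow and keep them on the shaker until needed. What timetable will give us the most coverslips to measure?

Work backwards from the measurement. A neurite on glass requires living tissue that has attached, so:

Usable slices = slices plated × fraction attaching × fraction of those sprouting.

Slicing tomorrow protects the centre, but the last factor depends on the rim. Dead cores tend to fall out, and the remaining rings still sprout. Meanwhile, even a few days of floating can prevent attachment, which sends the whole product towards zero. The delay after cutting is therefore what to minimise.

Outgrowth takes about four days, so keep the organoids whole until five days before the booking, then cut and plate together.

Prepare the glass with 0.1 mg/mL poly-D-lysine overnight, rinse and dry it, then apply Matrigel for one hour at 37°C and rinse with saline. Embed in 3% low-melt agarose and cut at 200–250 µm in ice-cold buffered saline. Allow only 1–3 hours of incubator recovery before plating healthy rims, holes included.

This argument rests on qualitative observations, with no known cutoff. Before adopting any delay, test it against same-day slices from that batch.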